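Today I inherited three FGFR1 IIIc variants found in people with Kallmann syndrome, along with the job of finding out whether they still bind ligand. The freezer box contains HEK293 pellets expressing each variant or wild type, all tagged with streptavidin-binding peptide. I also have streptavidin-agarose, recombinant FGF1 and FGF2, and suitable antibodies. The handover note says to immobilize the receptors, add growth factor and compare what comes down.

My instinct is to take FGF1, since the less basic protein ought to be less sticky. But charge misleads here. FGF1 can cling to streptavidin-agarose itself, and once I boil the beads I cannot tell where it was bound. A nonbinding variant could look partly functional, so I'll begin with FGF2.

After capturing and washing the receptors, I'll add 5 µg per tube for an hour at 4°C. An equal portion of bare resin must get identical treatment. I'll wash in lysis buffer with 0.3% Nonidet P-40, follow with PBS, and blot the Laemmli eluates for FGF2 and FGFR1.

Support for this choice is thin, so I need to see a much fainter ligand band on bare resin than with wild type before using the variant pellets. Then I can subtract that band from each sample and divide by its receptor signal.

Any variant matching wild type needs retesting at lower doses, in case I've saturated it. Whether it reaches the cell surface will need a separate experiment.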